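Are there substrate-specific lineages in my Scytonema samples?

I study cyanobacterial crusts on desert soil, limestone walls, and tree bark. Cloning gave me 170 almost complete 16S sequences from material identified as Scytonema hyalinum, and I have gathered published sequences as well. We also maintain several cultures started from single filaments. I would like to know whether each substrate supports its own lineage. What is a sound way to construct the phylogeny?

A cloned 16S sequence represents one gene copy, and the copies within an organism are not always alike. Scytonema hyalinum is known to carry strongly divergent ribosomal operons. In a combined tree, one filament could therefore appear as two distant, well-supported lineages. Comparing like copies is your first priority.

Start with your cultures, since field clones cannot tell you whether two variants share a cell. Sequence multiple clones per culture, add copies from any complete genomes, and align these with your other sequences of at least 1,400 bases. Look for blocks that separate copies within a culture and reappear in others. If each strain's copies cluster together, you can skip filtering.

Otherwise, score those blocks in every field clone and every published sequence, leaving out unclear cases. Select the type best covered by references, and count what each substrate loses. A large second type deserves a separate tree. Realign the selected sequences with suitable cyanobacterial outgroups, preferably using a structure-aware aligner.

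Your second priority is to avoid trusting one tree. Run maximum likelihood with GTR plus gamma and parsimony, each with 1,000 bootstraps, then a Bayesian analysis checked for convergence. Compare fully resolved trees by counting splits unique to either and dividing by 2(n − 3), where n is the number of tips. In 16S data, most splits can differ even after filtering, though you will need to measure this for Scytonema. Base substrate claims on the strict consensus, giving preference to clades from several sites.

Place any short fragments last, after excluding other types, with a classifier trained on those clades at 80% confidence. Flag fragments that lack the diagnostic blocks.

As a check, display type and substrate on a tree of the unsorted data. Agreement among methods cannot rule out a common bias, and fine ecological distinctions may need genomes.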